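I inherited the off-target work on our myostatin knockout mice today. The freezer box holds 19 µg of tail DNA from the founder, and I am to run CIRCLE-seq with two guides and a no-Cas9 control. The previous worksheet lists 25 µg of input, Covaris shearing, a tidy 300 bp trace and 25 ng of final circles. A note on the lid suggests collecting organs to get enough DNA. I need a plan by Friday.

What stands out is that the 0.1% recovery came from sonicated DNA. At that rate my three reactions would consume 750 µg, which explains the note about organs. But the rate may change greatly with the fragmentation method. Enzymatic digestion can give several percent, so I will try it before anyone touches the mouse.

The tidy trace doesn't reassure me, because it says nothing about the ends. Each fragment must take an adapter on both, so if only a tenth of ends ligate, only a hundredth of fragments survive. End damage is just a plausible guess, and there is little evidence on how reliably switching helps. I need my own number.

First I'll exchange the DNA into EDTA-free buffer so the enzymes aren't inhibited. I'll run a HyperPlus time course on spare tail DNA from the same extraction method, pick the time that averages 300 bp, and digest 4 µg of the founder's sample.

Next come end repair, A-tailing and ligation of the uracil-containing stem-loop adapter, followed by lambda exonuclease and exonuclease I to remove anything left unsealed. After USER and polynucleotide kinase, I'll circularize at 5 ng/µL and clean up with Plasmid-Safe DNase.

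Then I decide. Circle mass over 4,000 ng is my recovery, and 750 ng over recovery is my total input. My 19 µg covers it if recovery reaches about 4%. Below that, I'll ask for enough tissue to fill the gap.

Each guide reaction gets 250 ng of circles in 100 µL, with Cas9 and guide both at 90 nM, before library preparation and sequencing. I want to see myostatin at or near the top and a consensus matching each guide and PAM. I'll look through unusual reads for opposite-strand joins introduced by the digestion. Finally, I'll check candidates by amplicon sequencing beside wild-type DNA, expecting about 0.1% background.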